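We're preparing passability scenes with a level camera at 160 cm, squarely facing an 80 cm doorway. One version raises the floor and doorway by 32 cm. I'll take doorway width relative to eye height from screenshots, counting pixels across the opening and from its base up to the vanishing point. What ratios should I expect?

Predicting these means getting eye height by subtraction, and a calculated reference can mislead when it stands for a perceived one. People may place their eye level away from the vanishing point and shift it upward with the floor, so their experienced height needn't drop by the full amount.

Both of your lengths, though, are pixel counts, governed by ordinary perspective. With a level camera, the horizon crosses the doorway at exactly camera height, and width and height in that plane shrink by the same factor. Subtraction is therefore exact. Expect 80/160, or 0.50, for the normal floor and 80/128, or 0.625, for the raised one, give or take pixel rounding.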